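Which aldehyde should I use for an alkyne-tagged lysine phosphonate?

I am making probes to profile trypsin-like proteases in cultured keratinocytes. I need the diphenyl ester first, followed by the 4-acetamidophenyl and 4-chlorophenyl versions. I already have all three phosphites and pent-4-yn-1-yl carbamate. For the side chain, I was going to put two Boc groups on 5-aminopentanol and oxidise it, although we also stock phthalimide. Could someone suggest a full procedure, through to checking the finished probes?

Use 5-azidopentanal. This matters more than anything else in your Birum-Oleksyszyn condensation. Mono-Boc aminopentanal cyclises, and doubling the Boc leaves you with 5% or less, possibly because the Lewis acid removes one group. Phthalimide needs hydrazine, which can cleave your phosphonate esters. The azide should condense at roughly 60–70%.

1. Heat 5-bromopentan-1-ol with sodium azide in water at 80 °C for 18 hours. Extract into ether and wash away all inorganic azide before the material meets dichloromethane, acid or copper. Small organic azides can explode, so work at small scale behind a shield and never distil them.
2. Treat the alcohol with Dess-Martin periodinane in dichloromethane for 4 hours, letting it warm from 0 °C to room temperature.
3. Stir the aldehyde, your carbamate and the phosphite for 16 hours at room temperature. Triphenyl phosphite takes catalytic copper(II) triflate in dichloromethane. Add no reductants, since they could trigger azide-alkyne cycloaddition. The 4-acetamidophenyl phosphite takes boron trifluoride etherate in acetonitrile. Extending the route to the 4-chlorophenyl ester is an extrapolation, so screen small batches, including copper triflate in THF.
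4. Reduce with polymer-supported triphenylphosphine in THF at room temperature for about 72 hours. Water is needed to hydrolyse the iminophosphorane. Filter off the resin.
5. Confirm that the infrared azide band has disappeared, and use NMR and mass spectrometry to establish that the alkyne and both aryl esters remain.

The quoted yield has little precedent behind it and covers only step 3. Run a pilot through the reduction, then set your scale by dividing the moles you need by the product of the fractional yields.

Before profiling the cells, test representative proteases by progress curves and jump dilution, and include inhibitor-pretreated controls. A gel band alone does not establish irreversible binding, as some related guanidine-bearing phosphonates label proteases while inhibiting reversibly.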